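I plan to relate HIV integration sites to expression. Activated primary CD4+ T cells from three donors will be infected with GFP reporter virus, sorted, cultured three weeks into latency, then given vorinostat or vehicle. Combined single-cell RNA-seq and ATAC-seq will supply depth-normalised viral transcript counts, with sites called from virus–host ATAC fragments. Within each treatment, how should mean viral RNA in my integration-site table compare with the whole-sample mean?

The two means would match if cells with a called site were a random sample of the infected cells, so consider how a cell gets into your table. Tn5 must insert on both sides of a virus–host junction, close enough together to give a sequenceable fragment. A provirus has only two junctions, and single-cell ATAC coverage is sparse, so most infected cells will yield no site. Those that do will be enriched for proviruses with accessible LTRs and open flanking chromatin.

Accessibility is also tied to the outcome you are measuring. Transcribing proviruses tend to be open, while deeply silent ones in compact chromatin rarely give junction fragments. After three weeks of culture you should have a mixture of these states. The silent cells all count towards the whole-sample mean, but they will be disproportionately missing from the table.

Normalising RNA depth does not correct this, because it only rescales counts within the cells you recovered. Nor will three donors average it away, since the same selection acts in each. Vorinostat may make additional proviruses detectable, but reactivation is incomplete, so the bias should persist, possibly at a different size. The two treatment tables may therefore represent different subsets of proviruses.

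Use all cells passing quality control to estimate the vorinostat response. Within each donor and treatment, compare viral RNA in cells with and without a called site at matched ATAC depth to measure the gap, and describe any site–expression relationships as applying to the detectable proviruses.

**Expect mean viral RNA to be higher in the integration-site table than in the whole sample, under both vehicle and vorinostat.**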